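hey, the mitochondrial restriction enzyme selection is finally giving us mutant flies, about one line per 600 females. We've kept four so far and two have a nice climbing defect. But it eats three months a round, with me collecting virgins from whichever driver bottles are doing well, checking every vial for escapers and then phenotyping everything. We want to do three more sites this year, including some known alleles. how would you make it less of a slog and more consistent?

I'd start by fixing the maternal stock. Different driver bottles can carry different mtDNA and nuclear backgrounds, so your climbing defects may not come from the target site.

1. Found the mother stock from one female, sequence its mtDNA, and expand it on a fixed schedule. Keep it as your matched control.
2. Request known alleles before remaking them. Selection recovers whatever destroys the site, so you can't count on a particular change. If you do remake one, choose mothers whose mtDNA sequence matches the original's background, since backcrossing can't fix that later. CoI T300I, for example, kills at 29 °C with leucine at CoIII residue 109 but looks healthy with the commoner proline. How often other alleles behave this way is unknown.
3. Cross a heat-shock hid Y chromosome into the mother stock. Heating larvae at 37 °C for one to two hours kills the males, largely ending virgin collection. Keep an unshocked copy.
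4. Pool the enzyme-expressing daughters with males, about 25 per vial or 100 per bottle, and check weekly for larvae. They needn't be virgins. At your rate, 1,800 females gives about three lines per site. Count each positive container as one event, and found lines from single daughters.
5. Genotype by PCR and digest, then Sanger sequence before phenotyping. Keep two independent lines per allele where possible, and sequence their whole mtDNA.
6. Backcross keepers to males of one standard stock for at least six generations, removing the transgenes, then test climbing blind at a fixed age and time of day.

Stagger the three sites a month apart so that the waiting overlaps, and put your existing four lines through the last two steps meanwhile.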